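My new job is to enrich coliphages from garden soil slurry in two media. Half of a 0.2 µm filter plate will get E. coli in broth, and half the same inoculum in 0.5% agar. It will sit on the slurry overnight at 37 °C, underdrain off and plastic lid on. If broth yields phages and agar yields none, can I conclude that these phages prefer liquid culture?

I'd be comparing two media in containers that can lose water. When a shared fault hurts one treatment more than another, it passes for a treatment effect. And contact with a reservoir is no assurance of constant volume, since vapour can leave overhead while liquid seeps out below.

That plastic lid seals nothing. Wells beneath one lose liquid, probably in one or both of those ways. I couldn't have deduced which medium suffers more, but the known pattern, admittedly from a single coliphage, is reduced yield in broth and none in agar. That is exactly my supposed result. I might credit the phages with a preference and abandon a medium that suits some of them much better.

The comparison only means something with every well sealed. I'll press adhesive PCR film onto each rim in both halves, sparing the membranes, and put plate and slurry in a lidded tray closed with Parafilm. There's no reason to leave a gap, because phages arrive without being wicked and still multiply with the air restricted. I'll note volumes before and after, and run a known phage at 10^6 PFU/mL beforehand. Until sealed agar wells stay full and amplify that phage, I won't interpret an agar blank.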